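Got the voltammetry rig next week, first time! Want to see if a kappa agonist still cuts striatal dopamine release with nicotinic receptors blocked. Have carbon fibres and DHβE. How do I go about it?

I'd use fast-scan cyclic voltammetry in slices, get stable release in DHβE, then add the kappa agonist on top. Cut 300 μm coronal slices, let them recover for an hour, and perfuse at about 2 mL/min and 32 °C. Stick to one striatal subregion, since release and its modulation vary.

Trim fibres to 50 to 100 μm and scan from −0.4 to +1.3 V and back against Ag/AgCl, at 400 V/s and 10 Hz. Cycle each new electrode at 60 Hz for about 15 minutes, then at 10 Hz until the background settles. Insert it 50 to 100 μm deep, about 100 to 200 μm from a bipolar stimulator. Give single 0.2 ms pulses every 2.5 minutes, starting around 300 μA. Dopamine should oxidize near +0.6 V and reduce near −0.2 V.

Once peaks are stable within 10%, add 1 μM DHβE for 15 to 20 minutes. Expect single-pulse release to fall by half or more as the cholinergic drive disappears, so choose a site with a strong signal. After five stable responses, add 1 μM U-69593 for 20 to 30 minutes, keeping DHβE present. U-50488 at 1 μM is a water-soluble alternative. If the signal in DHβE is too small, use five pulses at 100 Hz throughout.

Express the last three or four agonist peaks as a percentage of the DHβE baseline. Interleave slices given DHβE plus vehicle to measure rundown, and agonist alone to show that your drug works. A fall beyond rundown means that the effect survives nicotinic block, and preventing it with 100 nM nor-BNI pretreatment confirms kappa receptors. Use a fresh slice each time, and plan on about five or six animals.

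Calibrate each fibre afterwards with fresh 1 to 2 μM dopamine. Make plenty of electrodes beforehand, since several will be noisy or break, and spend your first day just getting an hour of stable release.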